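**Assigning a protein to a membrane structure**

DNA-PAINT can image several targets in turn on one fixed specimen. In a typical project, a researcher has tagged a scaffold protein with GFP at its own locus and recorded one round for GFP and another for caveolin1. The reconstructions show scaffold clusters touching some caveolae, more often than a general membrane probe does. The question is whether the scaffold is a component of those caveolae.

Touching does not establish membership, because caveolae often abut clathrin-coated structures. A scaffold at a coat's border may lie only tens of nanometers from a caveola. Neither a membrane probe nor scrambled coordinates accounts for that proximity, and overlap of around 20% could reflect either location. The essential measures are to image clathrin in the same specimen and judge each caveola separately.

1. Remove cytosolic and vesicular signal by unroofing. Place cells in 70 mM KCl, 30 mM HEPES (pH 7.4), 5 mM MgCl2, and 3 mM EGTA, squirt them with 2% paraformaldehyde through a 19-gauge needle, and postfix in 4%.
2. Label GFP, caveolin1, and clathrin heavy chain with distinct docking strands. Acquire three rounds, correct drift, and align them.
3. Calibrate scoring on companion specimens, substituting cavin1 as a known caveolar protein and dynamin2 as a clathrin-associated one.
4. Determine occupancy, the proportion of caveolae with above-background scaffold signal within about 75 nm of their centers. Examine clathrin structures and their rims as well.
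5. Make the central comparison, which is occupancy near clathrin versus occupancy away from it. Set the boundary at one caveolar radius, about 50 nm, plus your effective resolution, measured from the coat edge. This safeguard has not been validated, so test a range of boundaries.
6. Average about 100 aligned caveolae and compare the scaffold's radial profile with caveolin1. Also view single caveolae, since averages weaken signals restricted to a subset.
7. Assign the scaffold to caveolae only if it follows them, remains where clathrin is absent, and outscores chance and dynamin2.

Verify the assignment with antibodies against the untagged protein, and settle doubtful cases by correlative platinum replica electron microscopy. Caveolin1 does not reveal curvature and also marks some non-caveolar patches. How often clathrin causes false assignments is unknown, and absence from fixed bottom membranes cannot exclude brief, sparse, or easily lost binding.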